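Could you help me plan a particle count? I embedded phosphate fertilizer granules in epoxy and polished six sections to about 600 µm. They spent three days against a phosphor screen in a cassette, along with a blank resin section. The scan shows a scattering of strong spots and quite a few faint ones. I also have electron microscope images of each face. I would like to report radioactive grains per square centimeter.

Your image formed as radiation deposited energy in the phosphor, which stored it until the scanner released it as light. No high voltage was applied near your sections. That matters because, in gas detectors, surface air pockets in sections thicker than about 100 µm can create false spots, probably by discharge, and each spot's counts must be checked against time. A screen has no such mechanism, so you can count your 600 µm sections in the usual way.

1. Measure background and its variation over the blank and over spot-free fertilizer.
2. Fix a detection threshold above local background, and apply the same rule to all six sections.
3. Count distinct spots, including faint ones that qualify.
4. Overlay your microscope images, and confirm grain composition by elemental mapping.
5. Divide each count by the sample area examined.

Report these as detectable grains near the surface. A radioactive matrix can hide weak grains or mimic them, so show how the count changes when you vary the threshold. There is no need to thin the sections or expose them again.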